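A peptide that dissolves readily can drop out of solution once a fluorescent dye is attached, even far from its binding motif. Nobody knows why. Biochemists measuring binding then label a dye-tolerant partner for the same site. The general point is that the obvious molecule may not tolerate a label, while another can report the same thing.

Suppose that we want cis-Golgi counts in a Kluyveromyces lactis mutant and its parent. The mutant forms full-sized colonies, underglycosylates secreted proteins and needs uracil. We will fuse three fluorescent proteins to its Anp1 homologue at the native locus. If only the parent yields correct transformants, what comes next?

Anp1 corresponds to the peptide, although only the pattern is shared. Here the suspicion is that a slightly weakened mannosyltransferase cannot sustain already poor glycosylation. That is probably why Anp1 and Mnn9 resist tagging in normally growing Saccharomyces ecm9Δ cells. Both are also depleted from that mutant's Golgi, so persisting with them risks undercounting cisternae. Neither effect is established for our strain.

1. Choose a Golgi protein outside mannosylation, which also excludes Vrg4. Prefer one already tagged in the mutant. Yol107w serves in ecm9Δ, but a homologue would need testing.
2. Transform both strains together, including a locus known to tolerate tagging.
3. Confirm that the substitute colocalises with Anp1 in the parent.
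4. Compare total and punctate fluorescence before counting, and check that restoring the gene reverses any difference.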